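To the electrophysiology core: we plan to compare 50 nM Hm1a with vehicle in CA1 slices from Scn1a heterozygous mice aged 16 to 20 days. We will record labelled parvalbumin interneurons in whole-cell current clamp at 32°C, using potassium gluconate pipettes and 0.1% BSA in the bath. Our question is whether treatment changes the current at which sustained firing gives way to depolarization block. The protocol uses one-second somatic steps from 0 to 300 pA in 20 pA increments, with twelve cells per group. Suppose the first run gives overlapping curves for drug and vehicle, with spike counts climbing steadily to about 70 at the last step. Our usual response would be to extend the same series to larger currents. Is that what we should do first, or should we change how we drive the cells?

A count that is still climbing at 300 pA tells me that neither group has reached block, so the quantity I want has not yet been measured. About 70 spikes in a second is also modest for a parvalbumin interneuron at 32°C. Even at this age, these cells typically have low input resistance and can need considerably more current before they fail.

Could the overlap mean that the toxin never arrived? Peptides stick to tubing and penetrate slices slowly, but BSA is already there to limit loss, and 50 nM is a reasonable concentration for Nav1.1. More to the point, the count registers only whether spikes occur. Hm1a slows Nav1.1 inactivation, and while the cell has sodium channels to spare, that need not change the count. Working and inactive toxin could both give these curves, so I have no grounds yet to suspect delivery.

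Would another stimulus be better? Ramps would mix current amplitude with time spent accumulating inactivation. Brief pulse trains would allow recovery between pulses and could conceal block. Synaptic or conductance drive might be more physiological, but the question concerns the current at which sustained firing fails, which long steps measure directly. Nothing so far suggests that they cannot get there.

What could imitate block at larger currents? Spikes shrink during strong depolarization and can slip below a fixed detection threshold while the cell is still firing. Uncompensated series resistance also shifts the recorded voltage more as current rises. Both bear on how I score the sweeps, and neither calls for a different stimulus.

I am confident that the usual response is the right first move, although I cannot yet say whether Hm1a will shift the endpoint. I would extend the same one-second series in both groups until each cell stops sustaining spikes, confirming in the raw, bridge-balanced traces that the fall in count is a true depolarized plateau.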